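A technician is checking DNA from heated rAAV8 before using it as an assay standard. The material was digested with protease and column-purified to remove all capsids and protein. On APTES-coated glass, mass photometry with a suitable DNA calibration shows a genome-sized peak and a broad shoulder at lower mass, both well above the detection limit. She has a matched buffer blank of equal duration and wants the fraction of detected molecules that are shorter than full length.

Each landing molecule gives a contrast proportional to its mass, so the histogram is the sum of sample landings and background. A blank estimates that background provided the sample does not create more of its own. That condition can fail when intact capsids repeatedly bind to and leave bare glass, producing broad low-mass counts. Here the capsids have been removed, so ordinary blank subtraction is appropriate.

Choose one window around the full-length peak and another covering the shoulder above the detection limit. Call their sample counts G and S, and their blank counts g and s. For equal recording times and areas, the expected background is the same in sample and blank. The estimated DNA counts are therefore G − g and S − s, which gives

short fraction = (S − s)/[(S − s) + (G − g)].

She should calculate this for replicate drops and report the mean, spread and window boundaries. The shoulder remaining above the blank can be read as shorter DNA. The result is a number fraction among detected molecules and excludes pieces too small to register.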